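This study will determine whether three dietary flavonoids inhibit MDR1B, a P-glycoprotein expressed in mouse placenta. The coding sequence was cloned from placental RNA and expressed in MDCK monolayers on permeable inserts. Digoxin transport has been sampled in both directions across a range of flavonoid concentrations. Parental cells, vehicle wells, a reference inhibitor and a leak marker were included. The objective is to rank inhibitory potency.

Digoxin will be retained as the probe. It underreports P-glycoprotein activity in intact mouse placenta, where gap junctions between two syncytial layers are thought to offer a route around the transporter. Here the protein sits on the apical surface of a single cell layer. Its placental origin does not bring that anatomy with it, so conventional bidirectional analysis applies.

Inserts exceeding the preset leak limit will be excluded. Apparent permeability will be calculated as (dQ/dt)/(A × C0), where dQ/dt is the linear rate of appearance in the receiver, A is insert area and C0 is starting donor concentration. The efflux ratio will be basolateral-to-apical permeability divided by apical-to-basolateral permeability.

A run will be accepted if its vehicle efflux ratio exceeds two, clearly exceeds the parental value, and falls towards one with the reference inhibitor. Net secretory flux, corrected for parental cells and normalised to vehicle, will be fitted against flavonoid concentration. Compounds will be ranked by IC50, with confidence intervals from independent runs. Conclusions will concern transporter inhibition, without estimating fetal exposure.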